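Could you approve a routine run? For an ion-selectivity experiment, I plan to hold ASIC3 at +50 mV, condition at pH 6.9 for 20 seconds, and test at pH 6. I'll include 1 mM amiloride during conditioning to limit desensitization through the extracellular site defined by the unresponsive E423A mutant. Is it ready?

Not yet. That site is inferred from one disabling mutation, and residues often have more than one job. HIV integrase mutations used to remove RNA binding also remove binding to a host protein, so their effects cannot be pinned on RNA.

Likewise, E423A alters drug-free desensitization, so it may disrupt gating rather than binding. Trusting it could leave you with little current to measure.

Amiloride's protective shift happens to be nearly absent at +50 mV, possibly because the drug leaves the pore, although it still slows current decay. Test each effect's voltage dependence separately. Run conditioning curves with and without drug at −70 and +50 mV, matching calcium and pipette solutions, and choose your conditioning pH from the +50 mV curve.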